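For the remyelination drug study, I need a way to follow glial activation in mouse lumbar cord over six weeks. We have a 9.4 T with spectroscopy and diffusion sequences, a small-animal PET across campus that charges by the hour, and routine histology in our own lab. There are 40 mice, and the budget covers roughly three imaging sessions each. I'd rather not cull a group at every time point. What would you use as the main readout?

I'd use histology, on one small interim group at the expected glial peak and every remaining mouse at week six, with imaging to follow each animal. Myo-inositol is the usual glial marker in brain, but in mouse lumbar grey matter its 3.56 ppm peak appears to be mostly glycine. Glycine can itself rise with inflammation, at least in EAE, so a changing peak wouldn't demonstrate a glial effect.

Stain for GFAP, Iba1 and myelin at the imaged level. Scan at baseline, at the glial peak (often one to two weeks, depending on the model) and at week six, using radial diffusivity as supporting evidence on myelin.

If you add spectroscopy, start with a 4 to 8 microlitre voxel placed consistently in the lumbar enlargement, around vertebrae T12 to L1, using respiratory gating, TE near 14 ms, TR about 3 s and 20 to 30 minutes of averaging. Collect a water reference, include glycine in the basis and fit out to 4.2 ppm to catch inositol's 4.06 ppm resonance.

Shimming mouse cord is hard, so first scan three or four mice twice, including diseased ones, since inositol may be unmeasurable. You want water linewidths under about 28 Hz, inositol Cramér-Rao bounds within about 15% and repeatability near 10% to detect a change of around 20%. Even then, it is an indirect, mainly astrocytic marker.

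If the pilot fails, or your lesion is focal and fills little of the voxel, follow the lesion with diffusion alone. I'd pay for TSPO PET only if microglia are the drug's target and disease is widespread, because the cord is barely resolved and vertebral marrow uptake spills in.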